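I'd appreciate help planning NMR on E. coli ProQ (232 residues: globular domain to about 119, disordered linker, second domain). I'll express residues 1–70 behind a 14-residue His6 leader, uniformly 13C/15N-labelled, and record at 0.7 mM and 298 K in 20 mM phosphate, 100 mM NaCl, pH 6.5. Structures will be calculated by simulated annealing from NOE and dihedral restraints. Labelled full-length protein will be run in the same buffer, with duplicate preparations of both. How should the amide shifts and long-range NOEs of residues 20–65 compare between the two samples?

Let's start with what comes off the ribosome. We make 14 leader residues and 70 of ProQ, but the globular domain runs to about 119. We have therefore left behind roughly 50 residues, or two fifths of the folding unit. Residues 20–65 are all present, but their shifts and NOEs depend on what they pack against. For the samples to agree, the fragment would have to be an independently stable subdomain. That is unlikely for this compact FinO-type fold, where the later segments help complete the core.

Next we follow the fragment through expression and purification. With hydrophobic surfaces exposed, some may be degraded or enter inclusion bodies, and what stays soluble may associate at 0.7 mM. Whatever reaches the tube will probably be disordered or loosely collapsed, with some transient helix. The leader could perturb nearby residues, but that effect is small beside the missing core.

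Then we turn the signals into restraints. A fluctuating chain gives mostly intraresidue, sequential and some medium-range NOEs. Contacts to residues beyond 70 cannot exist, and most long-range contacts within 20–65 will disappear as the fold loosens. Simulated annealing will still return coordinates, but probably as a poorly converged ensemble, or a misleadingly compact one if we overassign ambiguous peaks.

So we should expect the two samples to disagree across residues 20–65. Full-length ProQ should give dispersed amides and a network of long-range NOEs, albeit with broader lines and overlap from the linker. The fragment should have amide protons crowded at roughly 7.7–8.6 ppm, or broadened away, with few or no long-range NOEs, and duplicate preparations will reproduce that difference. We should instead express approximately residues 1–130, preferably with a cleavable tag, and overlay its 15N HSQC on the full-length spectrum before paying for double labelling.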